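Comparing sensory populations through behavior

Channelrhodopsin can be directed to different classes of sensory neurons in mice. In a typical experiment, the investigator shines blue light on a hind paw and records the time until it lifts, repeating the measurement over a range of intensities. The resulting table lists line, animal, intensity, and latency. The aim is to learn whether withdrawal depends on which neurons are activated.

The design should include waveform as a factor. Square pulses force afferents into near synchrony, so different populations may produce similar reflexes. Gradual illumination can separate them, possibly because touch fibers have time to inhibit nociceptive signaling, although that explanation is untested.

Using a mounted source, counterbalance 100 ms pulses with ramps that rise linearly from zero to a maximum over 15 s. Choose one maximum for all groups, piloted to make the faster line withdraw in about 1–2 s. Collect at least seven ramps per mouse, two or more minutes apart, ending each at withdrawal.

Every animal then contributes two ramp statistics: its median latency and its standard deviation divided by its mean. Compare both between lines, since inconsistency within an animal can itself be the phenotype. Display cumulative distributions for each waveform, with nonresponses counted and censored at the cutoff.

Verify that late responders stayed illuminated and that opsin-negative mice ignore the full ramp. Support for this approach is still narrow, and some lines may not separate. Pulses remain suitable for thresholds and millisecond timing.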